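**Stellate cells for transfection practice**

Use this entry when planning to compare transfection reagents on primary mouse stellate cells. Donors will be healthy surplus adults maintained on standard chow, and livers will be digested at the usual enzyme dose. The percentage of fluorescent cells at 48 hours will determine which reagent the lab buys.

1. Confirm the diet on the cage card. CDAHFD isolations need antibiotics after the EGTA step, because they are otherwise consistently contaminated, as known from one facility. These donors eat chow and have no CDAHFD comparison group, so that precaution does not apply.
2. Sterilize the line, filter the enzymes and work aseptically. These measures keep healthy-liver preparations clean at the usual enzyme dose.
3. Isolate the cells in the regular antibiotic-free buffers, since nothing here calls for a change, and plate them for transfection.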